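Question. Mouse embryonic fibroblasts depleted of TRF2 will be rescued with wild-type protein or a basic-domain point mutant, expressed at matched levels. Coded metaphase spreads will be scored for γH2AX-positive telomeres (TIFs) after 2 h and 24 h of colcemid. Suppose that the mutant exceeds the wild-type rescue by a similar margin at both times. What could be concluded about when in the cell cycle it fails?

Model answer. Underexpression is the obvious objection, but the two proteins are equally abundant.

The weaker link is that an earlier state is being read from a later sample. This works while the intervening treatment is too brief to create any signal. If the experiment alters the machinery responsible for that delay, new signal can arrive early and be mistaken for old.

Here the delay is the roughly four hours of arrest that normally precede mitotic deprotection, and TRF2 is part of the machinery. In human fibroblasts, a single substitution at Ser62 can apparently shorten it. If this mutant does likewise, an entirely mitotic defect would be called an interphase one, and subtracting the 2 h count from the 24 h count would erase it. That is only a suspicion, since mouse cells don't reproduce every human allele's effect.

The result therefore shows a protection defect of unassigned origin. To assign it, score about 45 untreated interphase nuclei per line in each of three biological replicates. Include control and vector-only lines to confirm that depletion raises nuclear TIFs and wild-type rescue suppresses them. Calculate mutant minus rescue within each assay, because nuclei and spreads resolve foci differently. An interphase excess would mean that the 2 h foci may be at least partly inherited. Normal interphase counts alongside the 2 h excess would indicate accelerated mitotic deprotection.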